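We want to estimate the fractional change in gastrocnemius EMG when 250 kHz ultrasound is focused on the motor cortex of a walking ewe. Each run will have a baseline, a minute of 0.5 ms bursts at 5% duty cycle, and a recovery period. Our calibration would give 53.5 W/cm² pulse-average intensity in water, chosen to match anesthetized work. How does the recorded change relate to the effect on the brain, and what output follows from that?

Write the recorded change as D = S + M + E, where S is the neural suppression, M is muscle activity altered by any disturbance, and E is ordinary variation. Averaging runs shrinks E. It does not remove M, which arrives together with the sonication. Since S is only about 5% of baseline, even a modest M can hide or imitate it.

The proposed output gives 53.5 × 0.256 ≈ 13.7 W/cm² behind sheep skull. At that level, most awake ewes shake their heads or move suddenly, so M cannot be assumed to be zero.

We therefore need an intensity at which disturbance disappears and S survives. Tolerance differs between ewes, so it must be found individually. Sonicate for about ten seconds, observe, and step down until she stays undisturbed. The usual endpoint is near 5 W/cm² in situ, or 5 ÷ 0.256 ≈ 19.5 W/cm² in water, and occasionally much lower.

Suppression persists at such doses. Estimate it at each ewe's endpoint from bilateral 30-second EMG segments, comparing randomized on-target, off-target and no-ultrasound sessions.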